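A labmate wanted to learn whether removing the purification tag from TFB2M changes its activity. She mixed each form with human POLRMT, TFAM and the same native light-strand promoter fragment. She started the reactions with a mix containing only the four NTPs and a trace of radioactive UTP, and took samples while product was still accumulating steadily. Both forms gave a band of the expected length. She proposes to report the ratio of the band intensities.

Most people would simply divide one background-corrected band intensity by the other, and that is right here. The three identical bases at this start site complicate matters when transcripts are counted through a short labeled primer. A dinucleotide then slips or reaches a dead end, which calls for the +1 to +3 trimer.

Her reactions start from NTPs alone, so there is no primer to choose. Both transcripts also have the same length and composition, giving equal average label per molecule. She should report the ratio as relative activity, with ordinary replicates.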